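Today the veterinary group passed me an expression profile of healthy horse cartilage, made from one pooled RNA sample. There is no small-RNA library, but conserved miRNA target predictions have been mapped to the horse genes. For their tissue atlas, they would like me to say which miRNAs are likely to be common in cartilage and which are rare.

I can answer half of this. I will test each family for targets lying below the background of all expressed predicted targets, which suggests abundance. Reversing the test will not give me the rare ones, because high targets imply no detectable scarcity beyond that of unshifted targets. Such sets often have long, GC-poor 3′UTRs and may simply be different kinds of genes. Both groups get the entry "repression not detected". Since I am extrapolating from mice and humans, I will request RT-PCR comparing each shifted group with the unshifted one.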